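A small, reproducible PCR peak can appear at the size of spliced plant bZIP60 RNA even when the template is entirely unspliced. A double hairpin probably causes the copying error. Controls without template miss it, while genomic DNA, which contains no spliced molecules, reveals it. In general, an enzyme used to prepare a sample can manufacture something that resembles the thing being sought.

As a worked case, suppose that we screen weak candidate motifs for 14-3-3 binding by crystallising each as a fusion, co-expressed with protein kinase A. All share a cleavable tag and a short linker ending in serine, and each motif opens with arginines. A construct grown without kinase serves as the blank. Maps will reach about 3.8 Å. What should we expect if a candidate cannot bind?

An empty groove is not guaranteed. The kinase corresponds to the polymerase, the linker to the troublesome template, and groove density to the peak. Our blank, like the template-free reaction, omits an ingredient of the artefact. The screen could therefore overcount binders. The resemblance is one of logic only, and a wrongly identified chain cannot be subtracted as a PCR background can.

The particular hazard is that protein kinase A can apparently phosphorylate a linker serine whose arginines lie downstream, and 14-3-3 can bind this segment backwards. Its frequency is unknown. Build the series with linkers lacking serine and threonine. For existing constructs, follow the density from each nearby subunit's conserved C-terminal tryptophan and count residues to the phosphate. Refine every feasible site in both directions, and score a candidate as bound only when its own serine is the supported choice.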